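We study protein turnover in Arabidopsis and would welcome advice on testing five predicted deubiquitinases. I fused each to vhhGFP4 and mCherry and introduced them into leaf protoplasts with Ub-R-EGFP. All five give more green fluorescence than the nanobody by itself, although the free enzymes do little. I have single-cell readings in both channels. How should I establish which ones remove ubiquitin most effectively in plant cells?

Your readings cannot yet show that any of them removes ubiquitin. With a binder as tight as vhhGFP4, even an inactive enzyme can protect the reporter almost completely and outshine the nanobody control.

Rebuild the fusions with the single nanobody substitution R35Q, which loosens binding so that rescue can depend on catalysis again. Give every candidate its own active-site mutant, and keep the nanobody-only and untethered controls. A bright dead fusion calls for weaker binding, so try E103Q instead. An active fusion that resembles free enzyme may be bound too weakly.

For each construct, group cells into logarithmic mCherry bins and fit the mean green signal against the mean red with a four-parameter logistic curve. Find the red level, M, where green crosses a threshold based on untransfected protoplasts. An M(dead)/M(active) ratio well above one indicates catalytic rescue.

The design is supported only for truncated USP7 and USP28 in human cells, so those paired controls are your validation. A negative candidate might simply prefer linkages other than the reporter's K48 chains.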